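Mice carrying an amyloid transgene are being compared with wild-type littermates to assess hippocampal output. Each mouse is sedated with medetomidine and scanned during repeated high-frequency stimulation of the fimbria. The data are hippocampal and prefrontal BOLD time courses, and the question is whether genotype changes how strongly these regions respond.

Identical trains can trigger afterdischarges in only some sessions. In rats, these apparently prolong the first hippocampal response and alter late responses too. Each genotype's mean could thus reflect both responsiveness and its mixture of states, even after discarding early trains.

Separating these requires holding state fixed. Blind to genotype, classify sessions by first-response recovery, average each mouse's late plateau, and compare within classes. Add class counts and the overall comparison, since genotype may affect susceptibility. The evidence comes from small rat groups, so check electrophysiologically and split only if two patterns appear.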